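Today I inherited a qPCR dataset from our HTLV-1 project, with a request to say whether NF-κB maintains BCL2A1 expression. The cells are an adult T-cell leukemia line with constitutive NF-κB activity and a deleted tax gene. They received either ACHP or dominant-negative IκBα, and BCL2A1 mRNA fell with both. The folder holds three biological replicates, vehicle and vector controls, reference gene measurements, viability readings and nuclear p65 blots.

My first thought is whether these treatments could have removed an upstream inducer. In T cells expressing Tax, blocking NF-κB can shorten that protein's life, even with stable mRNA and a promoter that doesn't need the pathway. Inhibitors, dominant-negative IκBα and NF-κB-defective mutants can then agree for the wrong reason. The literature is mixed, so in such cells I'd check Tax by blot and match its level if it fell.

But this line has lost the tax gene. BCL2A1 cannot be falling through Tax depletion, and I can use the normal analysis.

I'll confirm that nuclear p65 dropped while viability and reference genes held steady. Next I'll subtract reference Cq from BCL2A1 Cq, subtract the corresponding vehicle or vector value, and express the result as 2^(−ΔΔCq). Statistics will use ΔCq values paired by biological replicate.

If those routine checks pass, I'll write that NF-κB activity helps maintain BCL2A1 expression in this line, with the genetic block backing up the drug.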